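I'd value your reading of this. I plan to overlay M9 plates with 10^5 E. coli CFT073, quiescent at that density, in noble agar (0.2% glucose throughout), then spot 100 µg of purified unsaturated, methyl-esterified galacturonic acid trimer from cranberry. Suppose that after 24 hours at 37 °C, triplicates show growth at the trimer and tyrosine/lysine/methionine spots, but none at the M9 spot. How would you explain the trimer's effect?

Visible growth on this plate tells you that cells which would otherwise stay arrested have divided many times. If the trimer did nothing, its spot would look like the M9 spot, which also controls for wetting and local dilution. The amino acid spot shows that the lawn is alive and can be released.

The obvious alternative is that the trimer is simply food. A fully consumed 100 µg could make a visible patch, so the amount alone doesn't exclude this. However, the cells already sit in 0.2% glucose, roughly 2 mg in every millilitre of agar, so lack of carbon isn't what holds them back. To grow on the trimer independently, they would need to import, de-esterify and cleave it fast enough to form colonies in a day. E. coli uses free galacturonate, but generally lacks the pectin-degrading machinery to live on methyl-esterified oligomers. Feeding is therefore unlikely, and a spot on a plate without glucose would check it easily.

Contaminating amino acids could also give this signal, since they can act in small amounts. But you would need an effective combination to survive purification alongside an acidic oligosaccharide. That is much more of a concern for a crude extract than for your purified trimer.

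I would read the result as the trimer preventing or reversing quiescence in CFT073, allowing the cells to grow on the glucose already present. It most likely acts as a trigger or relieves a metabolic block, with glucose supplying the biomass. The shared outcome with tyrosine, lysine and methionine doesn't show a shared mechanism, and the plate cannot tell you whether the trimer acts at the cell surface or after some uptake. Spotting it onto a lawn that has already been quiescent for a day would distinguish reversal from prevention.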